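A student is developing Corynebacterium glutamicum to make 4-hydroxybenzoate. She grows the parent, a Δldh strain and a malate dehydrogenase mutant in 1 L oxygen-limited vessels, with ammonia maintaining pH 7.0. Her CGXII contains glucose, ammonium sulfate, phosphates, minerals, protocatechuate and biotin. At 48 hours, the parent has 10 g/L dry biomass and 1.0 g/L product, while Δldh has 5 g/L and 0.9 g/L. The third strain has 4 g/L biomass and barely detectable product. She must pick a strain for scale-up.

**1. How do biomass figures like these arise?**

The controller adds ammonia as acid forms, so the lactate-producing parent receives extra nitrogen while Δldh receives much less. Her recipe also lacks the urea of standard CGXII. Urea supplies both nitrogen and CO2, and the CO2 could help regenerate NAD+ through succinate formation. Which effect matters is unproven, but urea can return Δldh growth to roughly the parent's level. She should test it before blaming redox balance, even if she calculates that ammonium is sufficient.

**2. Which mutant belongs on her shortlist?**

She should divide titre by dry biomass at the same time point. The parent gives 0.10 g/g and Δldh gives 0.18 g/g. Low biomass can flatter this ratio, but the mutant's absolute titre is also close to the parent's, so it stays. Ranking by growth or titre alone would have lost it. The malate dehydrogenase mutant makes almost nothing and can go.

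**3. What should she run before choosing?**

She needs replicated cultures of parent and Δldh, each with and without 5 g/L filter-sterilised urea alongside the ammonium sulfate. A lone mutant run should contain urea. Acid must be available because pH may climb early, and stirring, airflow and volume must match because a zero probe reading can conceal different oxygen supplies.

She should log ammonia delivery and assay residual ammonium, organic acids and amino acids. Dosed nitrogen in g/L is roughly 14 × (lactate + acetate + 2 × succinate), using mol/L.

If growth and glucose uptake recover, both strains enter fed-batch with urea, where titre, yield and volumetric productivity decide. She should expect a narrower lead than the ratios imply and recheck succinate and acetate. Support for the rescue is limited to another product, so she should verify that the advantage persists and try several oxygen levels.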